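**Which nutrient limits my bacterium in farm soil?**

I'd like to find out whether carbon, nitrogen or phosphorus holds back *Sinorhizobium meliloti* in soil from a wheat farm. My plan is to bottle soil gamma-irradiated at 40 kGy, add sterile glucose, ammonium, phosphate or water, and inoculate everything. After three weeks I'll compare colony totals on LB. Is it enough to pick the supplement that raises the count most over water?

Every bottle in your design gets cells, including the water treatment, so nothing shows what the soil would put on LB by itself. A large gamma dose does not always sterilize soil. Whether survivors would multiply with your supplements is unknown, but any colonies they formed would be read as your strain responding. Give each treatment an uninoculated partner.

1. Weigh the equivalent of 40 g of dry soil into replicate 500 mL screw-capped glass bottles, working aseptically.
2. To the test bottles, add 1 mL of washed cells at about 2 × 10^5 CFU per mL, the supplement, and sterile water to bring the contents to 50 g. That gives roughly 4 × 10^3 CFU per gram at 20% water. Make up the partners identically without cells.
3. Keep everything dark at about 22°C, replacing lost water every one to two weeks.
4. At setup, halfway and harvest, vortex about 0.6 g of soil in 1 mL of 0.85% NaCl. Spin for one minute at 60 × g, dilute the supernatant and spread it on LB. Include undiluted extract from the partners, and watch their plates for at least a week.
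5. If those plates remain empty, use the LB totals and record the detection limit.
6. If they don't, start again with soil autoclaved in its bottles within a few days before inoculation. Run all bottles once, caps loose, at 123°C and 17 psig for 20 minutes, and include the partners again. Equal treatment matters especially here because autoclaving can release soil nutrients. You can avoid heating by using a selective medium on which all the partners yield nothing.

With blank partners in hand, compare log CFU per gram across replicate bottles. A supplement that reproducibly raises the count above water points to the limiting nutrient in the soil as you prepared it.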